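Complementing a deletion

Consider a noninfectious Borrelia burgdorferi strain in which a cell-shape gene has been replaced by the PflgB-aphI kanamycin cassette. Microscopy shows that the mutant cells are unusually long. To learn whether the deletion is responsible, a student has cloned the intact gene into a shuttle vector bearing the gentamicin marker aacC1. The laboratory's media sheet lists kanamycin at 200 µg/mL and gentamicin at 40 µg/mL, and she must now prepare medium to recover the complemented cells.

The medium should contain 200 µg/mL kanamycin and at least 80 µg/mL gentamicin. PflgB-aphI can raise the minimum inhibitory concentration (MIC) of gentamicin roughly fourfold, from 20 to 80 µg/mL. At the listed dose, untransformed mutants may grow, and their unchanged shape could be mistaken for failed complementation.

These values rest on limited liquid-culture evidence, so confirm the dose on the mutant itself before electroporation. Prepare duplicate twofold gentamicin series for the mutant, an unmarked strain, and an aacC1 carrier. Each well receives 100 µL of double-strength drug and 100 µL of culture at 20,000 cells/mL. After at least four days at 34°C in 5% CO2, inspect five or more dark-field views per well. Read the color several days later. The MIC is the lowest concentration that remains red and contains no motile cells.

The selection dose must reach the mutant's MIC while staying well below that of the aacC1 carrier, which typically tolerates several hundred µg/mL. Maintain an equally dense no-DNA culture throughout selection, and verify candidates by PCR.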